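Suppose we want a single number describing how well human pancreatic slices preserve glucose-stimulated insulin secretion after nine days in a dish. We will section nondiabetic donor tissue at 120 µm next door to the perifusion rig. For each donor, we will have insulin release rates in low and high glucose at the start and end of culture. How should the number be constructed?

Each run yields a basal rate B and a stimulated rate S, giving an index I = S/B. Preservation is P = I(final)/I(reference), so anything that lowers the reference raises P.

There are two candidate references: I(0), measured on cutting day, and I(1), measured after 24 hours. For the very same final slices,

P(using day 0) = P(using day 1) × I(1)/I(0).

In this preparation I(1) exceeds I(0). The same-day reference thus multiplies apparent preservation by a factor above one, regardless of what happens over the remaining eight days.

A low I(0) could reflect transient stress. It could also arise if leaking cells add a background L, since (S + L)/(B + L) is smaller than S/B whenever S exceeds B. Neither account has been established, and both lead to this procedure.

1. Rest the slices for 24 hours before the reference run. This is the essential change, even though another duration might prove better.
2. For culture, begin with no more than three slices and 1 mL of medium per coated 35 mm gas-permeable perfluorocarbon dish, at 30 °C and 21% oxygen. Use 5.5 mM glucose, 100 µg/mL soybean trypsin inhibitor, 10 µg/mL aprotinin and 10 µg/mL chymostatin, renewed every 8–12 hours. This long-term recipe is workable, with no demonstrated advantage for one-day recovery, and the special dish may be dispensable.
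3. Precede each stimulation with 60–90 minutes in 3 mM glucose Krebs buffer at 37 °C and a 90-minute flush. By itself, this apparently does not replace resting.
4. Present absolute B and S with I, since division discards the size of the response.
5. Form the ratio within each donor, as donors vary greatly.

The algebra does not tell us which day better represents secretion in the body. For tracking culture, use P = I(9)/I(1).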